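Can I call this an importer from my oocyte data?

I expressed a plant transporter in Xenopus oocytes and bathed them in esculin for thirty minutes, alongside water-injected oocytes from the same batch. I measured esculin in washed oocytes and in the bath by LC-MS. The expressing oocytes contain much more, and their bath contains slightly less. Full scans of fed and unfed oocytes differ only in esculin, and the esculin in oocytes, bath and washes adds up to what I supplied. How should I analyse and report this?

Data like yours arise from a balance of entry, exit and chemical conversion, since the extract shows only what is present at harvest. Conversion becomes a problem when cells quickly conjugate the substrate, as plant cells do with many free coumarins. Most of the compound is then hidden from an assay for the parent, and an exporter can raise the free amount while lowering the total. Direction in those experiments must be judged from all forms on both sides of the membrane.

Your scans show no derivatives, and unchanged esculin accounts for the dose. There is no appreciable hidden pool, so the straightforward reading holds and you can use a standard uptake analysis.

1. Convert peak areas to moles with an esculin calibration curve prepared in the matching extract or buffer, correcting for dilution.
2. Divide the amount in each extract by the number of oocytes it contained. Treat each separately incubated group as one replicate.
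3. Subtract the mean for water-injected oocytes. This removes background entry and any esculin left on the surface after washing.
4. Report the difference as picomoles per oocyte in thirty minutes, with a confidence interval and the individual values. Call it an initial rate only if you know that uptake is linear over that period.
5. Give the bath measurements and recovery alongside it. You can also state the fraction retained, which is the amount in the oocytes divided by the total recovered. Expect the change in the bath to be small, because its volume is far greater than that of the oocytes.

So yes, more esculin inside and less outside supports net import. You can write that the protein mediates esculin uptake in oocytes at the pH and concentration you used, and no further metabolite measurements are needed for that claim.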